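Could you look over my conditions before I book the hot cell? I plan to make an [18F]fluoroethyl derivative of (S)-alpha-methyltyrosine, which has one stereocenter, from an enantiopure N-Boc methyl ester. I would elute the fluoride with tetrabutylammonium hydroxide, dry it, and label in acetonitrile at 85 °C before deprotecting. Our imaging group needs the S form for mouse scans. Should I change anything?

Your conditions can stay. Heated fluorine-18 labeling does cost ordinary N-Boc tyrosine-type esters their enantiomeric purity, and the methyl ester comes out nearly racemic, probably because base removes the alpha proton. For those compounds, an N-trityl tert-butyl precursor is the best bet.

Your amino acid, however, has a methyl group in place of that proton. Its only stereocenter cannot enolize, so basic labeling will leave the S configuration intact. You have no stereochemical reason to change protecting groups or eluent. Book the hot cell and label with hydroxide as planned.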